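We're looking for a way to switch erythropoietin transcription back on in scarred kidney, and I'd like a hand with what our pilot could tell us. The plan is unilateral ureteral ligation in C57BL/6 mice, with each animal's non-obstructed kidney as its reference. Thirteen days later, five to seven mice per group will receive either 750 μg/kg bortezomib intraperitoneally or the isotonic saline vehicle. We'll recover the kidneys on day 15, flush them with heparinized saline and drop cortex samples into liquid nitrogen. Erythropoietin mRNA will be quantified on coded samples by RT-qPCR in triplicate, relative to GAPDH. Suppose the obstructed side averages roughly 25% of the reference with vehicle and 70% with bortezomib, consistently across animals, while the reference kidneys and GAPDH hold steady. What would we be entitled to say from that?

If this result later proved misleading, the fault would have to affect only the treated, obstructed kidneys while leaving GAPDH unchanged. Drug-induced anaemia or systemic hypoxia fits poorly, since either should also raise erythropoietin mRNA in the reference kidneys.

One candidate is the tissue sampled. Erythropoietin comes from sparse interstitial cells concentrated in the deep cortex, and obstruction thins the cortex, so dissection depth could change the signal without moving GAPDH. However, it would have to produce a nearly threefold bias that consistently followed treatment. Both groups have the same duration of obstruction, and two days of drug are unlikely to remodel the anatomy that much.

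Another is genomic DNA, which can matter for a scarce transcript while barely affecting an abundant reference. It too would have to be concentrated in one group's obstructed samples, which is improbable with common processing. Intron-spanning primers and a reaction without reverse transcriptase would exclude it.

The result would therefore support the conclusion that a single bortezomib dose, given after injury is established, partly restores erythropoietin mRNA in obstructed cortex two days later. The rise is about 2.8-fold and closes 60% of the gap to the reference kidney, with no detectable effect on the unobstructed side. That is consistent with reactivated transcription and justifies following up. Establishing transcription itself, as opposed to greater message stability, would require nascent-transcript measurements, while the responsible pathway, protein output and any reversal of scarring would remain untested.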